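A marker earns its reputation in a limited survey, my dear student, and may select other things under new conditions. The dye QUMA-1 highlights four-stranded RNA in human cells, yet in fixed malaria parasites it lights up DNA as well. Anyone reading total fluorescence there will overestimate the RNA structures.

Likewise, interferon-gamma identifies peptide-responsive T cells after a short stimulation of blood cells. Leave the culture for a day, and other immune cells join in without recognising the peptide, making the specific response look larger than it is.

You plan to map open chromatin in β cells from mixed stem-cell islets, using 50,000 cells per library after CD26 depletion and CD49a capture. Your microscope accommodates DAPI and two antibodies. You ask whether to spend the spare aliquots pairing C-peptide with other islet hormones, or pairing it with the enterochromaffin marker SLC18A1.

Your beads, like the dye and the interferon stain, decide what gets counted, and whatever else they collect inherits the target's name. Chromatin open only in an accompanying lineage would appear to be open in β cells.

Take the first option, and begin with somatostatin. The δ cells that make it can be captured with β cells, and SLC18A1 would leave them unnamed. Results elsewhere are mixed, so check every preparation. Plate sparsely, classify several hundred cells, and divide the somatostatin-only count by all nuclei. If many cells lack both hormones, stain another aliquot for glucagon and SLC18A1.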